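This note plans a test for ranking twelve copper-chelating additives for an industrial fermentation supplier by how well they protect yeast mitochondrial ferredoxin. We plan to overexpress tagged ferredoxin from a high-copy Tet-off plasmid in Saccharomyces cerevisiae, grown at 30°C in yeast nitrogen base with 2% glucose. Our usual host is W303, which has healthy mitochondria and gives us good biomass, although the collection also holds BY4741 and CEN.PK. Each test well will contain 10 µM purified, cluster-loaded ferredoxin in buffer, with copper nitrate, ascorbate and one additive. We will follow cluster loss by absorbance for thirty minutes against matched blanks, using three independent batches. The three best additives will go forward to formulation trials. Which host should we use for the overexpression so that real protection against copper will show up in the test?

The host's job is to supply intact, cluster-loaded ferredoxin. Copper exposure happens afterward in buffer, so a strain difference can distort the ranking only if it survives purification.

Yeast strains do differ in copper tolerance, notably through the number of CUP1 metallothionein gene copies. That could mask protection in living cells, but these wells contain no cells to sequester or import copper. Substantial metallothionein carryover is also unlikely after affinity purification from cultures grown without a copper challenge.

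Overexpression could outrun mitochondrial import or cluster assembly, particularly while glucose represses respiratory development. However, iron-sulfur cluster assembly is essential and continues during fermentation, and the test specifies 10 µM cluster-loaded protein. Poor loading would therefore mainly cost yield. Neither alternative offers a clear remedy: BY4741 is comparatively prone to mitochondrial genome loss, and the good respiratory growth of CEN.PK adds little when W303 already provides healthy mitochondria and ample biomass.

The tag could bind copper, especially if it is polyhistidine, and so compete with the additives. That possibility belongs to the construct and would be the same in all three strains. Likewise, absorbance from copper complexes or ascorbate is independent of the host and is addressed by the matched blanks, while three independent batches will expose variation between preparations.

Finally, a chelator might bind copper yet leave it able to cycle with ascorbate and damage the cluster. Because the test follows cluster loss directly, that additive would correctly rank poorly. The underlying vulnerability, attack by reduced copper on the cluster and its sulfur ligands, comes from the protein's structure, and the same plasmid encodes that protein in every host.

Use W303. Real protection should appear as slower cluster loss, and confidence is high that switching to BY4741 or CEN.PK would not change which three additives go forward.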